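A hasty reader, seeing a drug barely affect cargo packaging into transport vesicles, would call the drug ineffective. But the standard buffer is rich in acetate, which binds the same coat-protein pocket and possibly competes with both drug and cargo. Any plentiful mimic of a ligand could hide its effect in this way.

**Exercise**

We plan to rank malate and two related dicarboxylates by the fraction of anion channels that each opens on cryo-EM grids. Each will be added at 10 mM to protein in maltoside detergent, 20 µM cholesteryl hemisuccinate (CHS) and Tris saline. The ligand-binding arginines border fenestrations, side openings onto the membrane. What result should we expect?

**Solution**

Every sample contains an additive that shares a chemical group with the ligands, and a rival present throughout tends to flatten differences. CHS corresponds to acetate, and the arginines to the pocket. Its concentration looks trivial, but it gathers in micelles, where its sterol can enter a fenestration and present succinate to the arginines.

Expect malate to leave the channels looking lipid-plugged, probably because CHS competes for its site. Suspect the same for the other two. A tie would therefore say little about their potency.

Before ranking anything, purify afresh with no CHS at any stage, and include a ligand-free sample. Sort particles by pore and fenestration contents, without symmetry and with equal effort for every dataset. Count plugged and unplugged classes by their lipid density, since their backbones may differ by only about 1 Å.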